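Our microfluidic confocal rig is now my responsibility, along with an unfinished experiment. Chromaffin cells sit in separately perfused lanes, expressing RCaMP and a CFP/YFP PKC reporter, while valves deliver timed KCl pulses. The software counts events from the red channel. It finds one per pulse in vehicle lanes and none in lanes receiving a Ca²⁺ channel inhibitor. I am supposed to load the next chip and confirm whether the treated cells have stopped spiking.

Repeating this layout would leave the same blind spot. An indicator with a Kd around 1 μM hardly brightens during a rise of a hundred nanomolar from rest, however precise the valves are. The inhibitor might simply have shrunk the spikes below what RCaMP shows.

The next chip needs extra lanes with RCaMP plus YC-Nano50, which has a Kd near 50 nM. Those cells cannot carry the PKC reporter, since both sensors emit cyan and yellow. I'll run one valve program for vehicle and inhibitor, pretreating the drug lanes and including inhibitor in all their reservoirs.

After background subtraction and baseline normalization, both Ca²⁺ signals should follow every vehicle pulse. Event counting then moves to the yellow/cyan ratio, where a spike must coincide with KCl, reverse, and exceed a buffer-to-buffer switch.

Events seen only there would establish persistence in the parallel lanes, without telling me their size. If both channels stay quiet, I'll check that YC-Nano50 isn't already saturated between pulses before recording that no spikes were detectable.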